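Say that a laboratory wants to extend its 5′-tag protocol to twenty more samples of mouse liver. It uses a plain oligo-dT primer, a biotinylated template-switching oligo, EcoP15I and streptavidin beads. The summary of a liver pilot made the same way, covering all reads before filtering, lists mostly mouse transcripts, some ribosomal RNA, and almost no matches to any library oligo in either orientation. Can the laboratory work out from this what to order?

Start from the unfiltered pilot reads, which contain almost no primer sequence.

1. In libraries of this kind, a plain oligo-dT primer is expected to give byproducts carrying its own sequence, which is why one normally adds 5′ biotin-TEG to it too.
2. Sequenced byproducts would appear as forward or reverse primer matches before filtering.
3. Such matches are rare here, so the modification would have almost nothing to remove.
4. The new samples will follow the same protocol.

Reorder the existing oligos, including the plain primer, and make the twenty libraries.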